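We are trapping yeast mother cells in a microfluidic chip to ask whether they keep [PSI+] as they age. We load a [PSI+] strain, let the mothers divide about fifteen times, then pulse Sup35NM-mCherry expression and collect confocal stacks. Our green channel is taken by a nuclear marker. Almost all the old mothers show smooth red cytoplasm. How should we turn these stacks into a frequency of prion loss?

You will need another run, because these stacks cannot distinguish loss from retention. The mCherry fusion tends to look smooth even in cells that still have the prion. Cleavage probably uses up the intact protein and leaves soluble red fragments, and confocal sectioning cannot correct that.

Replace the tag with TagRFP-T, which reveals foci and leaves your green channel available. Then load young, verified [PSI+] cells and [psi-][pin-] cells into neighboring chambers, with the same construct, medium and imaging settings. Find the briefest pulse that produces distinct foci in the positive chamber. Should that chamber remain smooth, stop, since smooth mothers would tell you nothing.

Once it works, compare the proportion of old mothers with foci against both chambers. Keep rings and rods in their own category, because they suggest newly formed aggregates.

The evidence on these tags comes from overexpressed fusions and does not establish how they behave in aged cells. Before reporting a frequency, collect progeny of apparently negative mothers if your chip permits, and test them for SDS-resistant Sup35 by semi-denaturing agarose electrophoresis.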